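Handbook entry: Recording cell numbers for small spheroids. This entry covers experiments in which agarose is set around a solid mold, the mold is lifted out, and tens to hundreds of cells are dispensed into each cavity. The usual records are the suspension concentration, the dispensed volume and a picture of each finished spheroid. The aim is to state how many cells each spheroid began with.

These numbers usually come from multiplying concentration by volume, which gives only an upper bound on the starting count. Demolding can tear the gel, and torn walls snag cells although agarose is non-adhesive. Roughly 10–50% can be held back, mostly for days, and polishing or coating the mold is no safeguard.

1. Stir the suspension and count about ten test dispenses, because actual delivery can differ from the target.
2. At a fixed starting time, image several wells from every casting batch through their full depth. This step matters most, because a compact spheroid can form beneath stranded cells.
3. Subtract cells outside the aggregate from cells delivered to get the starting number. Divide the result by cells delivered to compare collection between batches.
4. Count nuclei in a few early aggregates, since this checks the subtraction before division confuses it.
5. Record both numbers with standard deviation, well count and time, so readers can distinguish them. If you skipped imaging, write that incorporation was not measured.

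The range above is preliminary and may not fit our molds, so it cannot replace measurement.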